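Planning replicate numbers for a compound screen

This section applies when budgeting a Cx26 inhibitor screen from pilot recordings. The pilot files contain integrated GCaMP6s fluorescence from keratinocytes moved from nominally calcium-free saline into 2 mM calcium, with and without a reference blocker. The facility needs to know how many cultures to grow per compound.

1. Inspect unblocked traces for a spike followed by a wave peaking at 2–3 minutes. Severe calcium deprivation can remove the wave and much of the area, inflating your replicate estimate.
2. If it is absent, confirm the final 2 mM and repeat after 15 minutes in 60 µM calcium, because even 20 µM can be too low.
3. Bracket that starting level, since evidence across lines is lacking. Select for the clearest blocker effect, which maximal channel opening does not guarantee.
4. Calculate replicates from that condition's means and variances, so the budget reflects the working assay.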